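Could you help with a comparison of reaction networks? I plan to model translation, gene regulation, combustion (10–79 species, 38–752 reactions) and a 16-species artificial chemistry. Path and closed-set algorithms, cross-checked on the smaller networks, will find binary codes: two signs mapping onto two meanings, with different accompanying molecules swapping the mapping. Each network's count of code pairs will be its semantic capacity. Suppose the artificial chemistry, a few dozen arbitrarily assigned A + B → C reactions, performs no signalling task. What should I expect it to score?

Expect it probably to score above zero, perhaps with several code pairs or more, even though it signals nothing. It could well outscore the much larger combustion networks. The exact count depends on the wiring, and an individual draw can still give zero.

The question is whether chance can satisfy your definition at this size. A code requires two signs that can each reach two meanings, with contexts that select opposite mappings. Nothing requires the network to use those mappings. Every A + B → C reaction already makes the fate of A depend on its partner, so arbitrary wiring supplies the ingredients.

As a rough estimate, 36 reactions among 16 species make each species a reactant four or five times, giving it about a one-in-four chance of directly yielding any particular other species. There are about 11,000 ways to choose two signs and two meanings, and around one in 250 will have all four connections. That gives some tens of candidates before counting multistep paths. Many will fail because a context produces a meaning by itself, or a sign yields both meanings, but there are enough that some are likely to survive.

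Density matters here. Very sparse networks lack the alternative paths, while in dense ones most starting mixtures generate nearly everything, which erases distinct mappings. Combustion, with its shared radical pool, tends towards the latter. Your artificial chemistry, at two or three reactions per species, lies in the favourable middle.

The count therefore measures the potential to implement codes, and a positive score alone cannot establish functional organisation. Compare each network with many randomised versions that preserve species number, reaction number, reaction order and, ideally, each species' connectivity. Report where the real count falls in that distribution, and for translation and gene regulation, check whether the detected codes match the mappings that cells actually use.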